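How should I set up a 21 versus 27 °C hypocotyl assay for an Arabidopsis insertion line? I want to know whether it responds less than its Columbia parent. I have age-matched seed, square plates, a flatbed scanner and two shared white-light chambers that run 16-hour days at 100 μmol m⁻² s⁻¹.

Shared chambers hand you default settings, and yours affect the trait being scored. Whenever the surroundings suppress a control's response, a defective line has little room to fall below it. In long days at that brightness, Columbia warmed from germination barely responds, so the obvious protocol could make a real mutant look normal.

Match the schedule to your intensity and day length. Keep all plates at 21 °C for four days, then transfer half to 27 °C for four more. Alternatively, shade to about 10 and assign temperatures straight after stratification. Bright light without pre-growth is better reserved for short days.

Try Columbia and cry1 first. Weak Columbia with strong cry1 calls for dimming or pre-growth, whereas in both recommended regimes cry1 should give the smaller percentage, a reversal that remains unexplained. Then measure at least 30 seedlings per group in three biological replicates, divide your line's percent increase by Columbia's, and show the lengths alongside.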